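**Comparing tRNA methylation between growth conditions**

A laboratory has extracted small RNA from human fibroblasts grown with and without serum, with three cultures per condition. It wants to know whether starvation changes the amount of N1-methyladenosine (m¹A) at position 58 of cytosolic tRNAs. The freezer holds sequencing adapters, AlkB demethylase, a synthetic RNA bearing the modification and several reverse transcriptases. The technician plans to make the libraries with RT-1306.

A hasty report would present the mismatch percentage as the percentage of methylated molecules. Some modified templates are copied correctly and others stop the enzyme, so absolute amounts require calibration. Relative changes, which are what this laboratory wants, can be followed by processing all samples alike.

The enzyme choice is sound. Trouble arises when a reputation earned at m¹A is carried over to another modification. At m³C, for example, the M-MuLV derivative ProtoScript II reads through with strong misincorporation and is the enzyme to try first. Here the target is m¹A itself, for which RT-1306 was evolved, so the technician should proceed as planned.

1. Add the synthetic m¹A RNA to each sample. Deacylate the tRNA, prepare its ends and ligate the 3′ adapter.
2. Divide each sample, treating one portion with AlkB and incubating the other without it. Purify both.
3. Reverse transcribe with RT-1306 under its established m¹A conditions, using one master mix for fed and starved samples.
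4. Ligate the second adapter to the cDNA so that truncated products are retained. Amplify and sequence the libraries.
5. Align to mature tRNA references with settings that tolerate mismatches, and group tRNAs that the reads cannot distinguish.
6. Confirm that the synthetic control shows read-through and mismatches, and that AlkB reduces those mismatches.
7. At position 58 of each well-covered tRNA, divide non-A calls by coverage. Calculate AlkB sensitivity as 1 − (treated rate / untreated rate), and use unmodified adenosines to judge background.
8. Compare untreated rates between conditions, taking each culture as one replicate.

An AlkB-sensitive signal that shifts by clearly more than the variation among cultures supports a change in m¹A58. If absolute occupancy is needed later, run known mixtures of modified and unmodified RNA in the matching sequence context.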